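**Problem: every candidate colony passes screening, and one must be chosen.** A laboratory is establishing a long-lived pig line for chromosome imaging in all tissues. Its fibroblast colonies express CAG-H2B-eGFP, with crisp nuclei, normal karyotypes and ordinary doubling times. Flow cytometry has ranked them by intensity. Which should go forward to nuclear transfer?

**Remedy:** Make new colonies. Use Cas9 to place IRES-H2B-eGFP, without a promoter, between the ACTB stop codon and its native polyadenylation signal. Clone from a uniformly fluorescent colony with both junctions verified and one wild-type allele. You give up about half the signal, yet chromosomes remain clear and the design yields healthy breeders.

**Reason:** Neither culture screens nor newborn checks rule out the severe nerve degeneration that can strike CAG-H2B-eGFP pigs aged three to five months. Overexpression is probably responsible, but no safe intensity is known, so monitor the replacements' gait long after that age.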